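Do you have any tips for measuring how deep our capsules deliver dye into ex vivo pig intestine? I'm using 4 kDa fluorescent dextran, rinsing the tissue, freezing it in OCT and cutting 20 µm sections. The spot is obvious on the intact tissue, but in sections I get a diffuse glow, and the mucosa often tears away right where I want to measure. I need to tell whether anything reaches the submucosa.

The glow is most likely dextran moving after delivery. At 4 kDa it can diffuse hundreds of microns within minutes, and it spreads again whenever a section thaws or meets aqueous mountant.

- Rinse for only a few seconds, blot, and freeze immediately in OCT using dry ice-cooled isopentane. Mark beside the spot with tissue ink first.
- Dry sections quickly and image them unmounted, without washing. Stain a neighbouring section with H&E to locate the muscularis mucosae.
- To reduce tearing, use fresh tissue, a new blade and charged slides. Start around −18 °C, with the layers perpendicular to the blade edge. If the delivery site still tears, use cryosection transfer tape.

For a quick check, image one section dry, then add mountant. If it blurs, mounting is responsible. If it is already diffuse, compare it with untreated tissue at the same exposure, since gut autofluoresces in green.

If spreading persists, switch to lysine-fixable dextran, fix in 4% paraformaldehyde and cryoprotect in 30% sucrose, which also improves sectioning. Ordinary dextran would wash out. Alternatively, add 0.5 to 1 µm fluorescent beads to mark the initial deposit.

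Cut serially through the spot, since off-centre sections underestimate depth, and score whether signal crosses the muscularis mucosae. Include dye simply pipetted onto the surface to show how far it gets without the capsule.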